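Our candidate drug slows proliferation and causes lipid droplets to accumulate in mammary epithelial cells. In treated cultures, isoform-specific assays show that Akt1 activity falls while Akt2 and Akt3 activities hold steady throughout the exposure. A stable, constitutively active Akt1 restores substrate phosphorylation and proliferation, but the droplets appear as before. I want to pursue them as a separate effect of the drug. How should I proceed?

A rescue speaks only for the isoform that was supplied. When a drug suppresses several relatives, the others stay suppressed, and any of them could account for an unrescued effect. That situation calls for individual knockdowns and a test of their common regulator. Your assays, however, show that Akt2 and Akt3 keep working. You have replaced the only Akt activity that was lost, so go ahead with your plan.

First, confirm that the cells containing droplets express the construct and that it stays active for the full exposure. Next, quantify droplet area per viable cell with and without drug, in both vector and active Akt1 cultures. If the drug produces a similar increase in both, report that Akt1 inhibition explains the slower growth while the droplets probably arise by another route.

Then investigate that route directly. Use stains that distinguish neutral lipid from lysosomal phospholipid, and follow up with measurements of lipid uptake, synthesis and breakdown. Keep to the dose you tested, because selectivity may be lost at higher concentrations.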